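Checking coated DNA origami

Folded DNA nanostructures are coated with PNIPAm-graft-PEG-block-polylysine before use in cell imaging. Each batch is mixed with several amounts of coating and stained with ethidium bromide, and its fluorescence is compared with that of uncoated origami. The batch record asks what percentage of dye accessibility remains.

1. Make an identically treated, origami-free blank at every coating concentration. This polymer alone can quench ethidium by roughly a quarter, so a sample matching plain dye may still contain considerable accessible DNA.
2. Read these blanks (P), coated origami (S), uncoated origami (D) and plain dye (B) together. The extent of quenching is poorly established, so measure it each time.
3. Record 100 × (S − P)/(D − B) as approximate accessibility. Subtracting B from S would make a quenching coat look more complete than it is.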